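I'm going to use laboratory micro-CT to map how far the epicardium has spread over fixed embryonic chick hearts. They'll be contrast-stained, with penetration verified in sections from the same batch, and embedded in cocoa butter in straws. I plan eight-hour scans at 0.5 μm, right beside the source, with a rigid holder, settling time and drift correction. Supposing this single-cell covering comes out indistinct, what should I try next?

Poor staining would be most people's first guess, but your sections will already have checked that. I would look instead at where the heart spends those eight hours. Equipment that radiates heat can alter a fragile object while recording it. A stiff holder and software address movement of the whole sample, and waiting addresses the initial temperature change, but none of them reduces the incoming heat.

A sheet as thin as the epicardium could wrinkle or fade under those conditions, so you would underestimate its spread. Radiant heat is probably behind such losses in submicron scans, though the evidence is limited.

I'd next shield the straw with a few tight layers of reflective Mylar, which absorbs little of the beam. Cover the heart's position, fix the ends out of view, and make sure nothing touches during rotation. Don't bother changing the medium for fear of crystal texture, because cocoa butter looks homogeneous even at 0.5 μm. Use a fresh heart, since one already scanned may be permanently distorted, and image it first with the film and then without. If heating is the trouble, the first scan should show the crisper epicardium.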